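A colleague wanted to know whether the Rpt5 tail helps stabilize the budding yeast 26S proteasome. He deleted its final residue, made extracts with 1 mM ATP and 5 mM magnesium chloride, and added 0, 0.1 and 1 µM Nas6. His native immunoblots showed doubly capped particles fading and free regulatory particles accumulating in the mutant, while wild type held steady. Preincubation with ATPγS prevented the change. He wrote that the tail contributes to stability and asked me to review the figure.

Accept the conclusion and keep the strain he used. A one-residue deletion causes trouble when it produces no response and someone takes that to mean the tail is dispensable. This is the risk with Rpt2, whose contribution appears when all three HbYX residues are removed. His allele is in Rpt5, where loss of the final residue is enough to confer Nas6 sensitivity, and his extract plainly responded. Building a longer deletion would not change the answer to his question.

The rest of the review is routine. He compared each strain with its own untreated extract, so differences in starting material do not explain the pattern. Free regulatory particle rose as the doubly capped band fell, as dissociation predicts. Wild type was spared, and ATPγS gave the expected protection. Because he used immunoblots, impaired gate opening cannot account for the lost signal.

The legend can say that shortening the Rpt5 tail weakens the interface between the regulatory particle and the core. It should leave open whether Nas6 pulls them apart or captures particles already released. The figure is ready for the manuscript.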